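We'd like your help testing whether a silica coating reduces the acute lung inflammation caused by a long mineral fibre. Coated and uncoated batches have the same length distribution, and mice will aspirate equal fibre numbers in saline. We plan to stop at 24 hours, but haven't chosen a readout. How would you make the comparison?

Most people would wash the airways and count granulocytes. Before relying on that, consider that the wash divides your target into a collected part and an abandoned part. Whenever that division depends on the target's condition, the collected part can misrepresent the whole. Lipid chemists see this when a hexane cleanup carries off ceramides but leaves phospholipids, altering the apparent composition.

Your abandoned part is the lung. If the coating worsened congestion, fewer cells might emerge, and you would claim protection. That explanation is unproven, but lavage can understate inflammation from long mineral fibres sufficiently to reverse their order.

I would pair lavage with histology of unlavaged lungs, both at 24 hours, including vehicle and short-fibre and long-fibre controls. Use separate animals or, if they are scarce, consider tying off one lung and lavaging the other with less saline. Score coded sections from all unlavaged lobes for infiltrates and interstitial thickening. Claim protection only when the tissue scores improve along with the counts.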